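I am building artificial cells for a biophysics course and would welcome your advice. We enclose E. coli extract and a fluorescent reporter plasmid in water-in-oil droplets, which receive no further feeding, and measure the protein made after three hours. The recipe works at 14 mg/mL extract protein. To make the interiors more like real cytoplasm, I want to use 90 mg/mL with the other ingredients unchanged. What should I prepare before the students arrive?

Prepare a separate NTP stock. Each droplet is a batch reaction, and packing in more extract raises the NTP level it needs, so your unchanged recipe could produce far less reporter. In tubes at 90 mg/mL, compare your normal NTP dose with double and triple doses, going further if output keeps improving. Adjust magnesium around the best dose. Leave the 14 mg/mL recipe alone, since those doses can inhibit it. Hope for output approaching your old level. This guidance comes from limited work in bulk reactions, so check the chosen mix in droplets before class.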